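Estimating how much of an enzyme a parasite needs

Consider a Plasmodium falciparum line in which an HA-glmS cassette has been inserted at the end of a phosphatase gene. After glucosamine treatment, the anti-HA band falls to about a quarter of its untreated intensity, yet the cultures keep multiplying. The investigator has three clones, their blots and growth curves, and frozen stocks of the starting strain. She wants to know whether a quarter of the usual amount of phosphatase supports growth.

The blot shows that the switch responds, but its reference is an edited parasite. Inserting the cassette can itself change expression, and anti-HA cannot reveal this because the parent has no tag.

Grow the parent and clones with and without glucosamine, in at least three biological replicates, and harvest at matching stages. Measure the phosphatase with a native-protein antibody or targeted mass spectrometry. After normalising for loading, calculate these ratios with their uncertainty:

- The baseline is B = untreated tagged / untreated parent.
- The fraction remaining is r = treated tagged / untreated tagged.
- The residual relative to wild type is W = B × r.

Here r is 0.25. If B were 3, treated parasites would retain 75% of normal protein, and their growth would say little about the requirement. The size and direction of such shifts are poorly known, so measure B at each locus.

Follow growth in all four arms, preferably for three cycles or more, confirming that glucosamine leaves parental growth and expression unchanged. If W is near one, use stronger depletion or conditional deletion.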